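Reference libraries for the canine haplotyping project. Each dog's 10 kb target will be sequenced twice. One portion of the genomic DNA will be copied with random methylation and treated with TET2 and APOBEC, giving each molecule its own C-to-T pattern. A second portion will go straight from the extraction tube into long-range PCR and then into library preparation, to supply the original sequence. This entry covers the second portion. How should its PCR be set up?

Use ordinary long-range PCR with standard dNTPs.

1. Confirm that the tube holds the untreated portion. Templates of about 10 kb that have been through TET2/APOBEC conversion amplify poorly or not at all with standard dNTPs, and efficiently when 5-methyl-dCTP is included. That comes from a passing observation at one human locus, and it concerns converted DNA. This portion never meets either enzyme, so the observation gives no reason to change its mix.
2. Design primers against the native sequence, because all of its cytosines are still in place.
3. Use a high-fidelity long-range polymerase with the supplier's recommended dNTP and magnesium concentrations. This library will be used to restore the original bases in the marked reads, so accuracy matters most.
4. Include a no-template control to reveal contamination, and check for a 10 kb band on a gel. If the band is missing, examine DNA integrity, primers and cycling as for any long PCR.
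5. When the band is clean and the control is blank, take the standard-dNTP product into library preparation.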